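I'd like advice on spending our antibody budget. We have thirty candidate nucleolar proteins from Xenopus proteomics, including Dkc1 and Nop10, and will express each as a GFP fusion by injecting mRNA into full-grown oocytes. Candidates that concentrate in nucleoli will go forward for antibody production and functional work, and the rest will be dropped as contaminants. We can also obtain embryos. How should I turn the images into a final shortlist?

Advance the positives, but keep the negatives as undecided. Oocytes work for many fusions, yet experience shows that Dkc1 and Nop10 reach the nucleus without visibly concentrating in nucleoli, so your rule would discard real residents. Test Dkc1 in embryos, where you can expect accumulation. Try Nop10 and the other negatives there too, using the same mRNA batches and a fibrillarin marker, and image after gastrulation. For candidates negative in both, blot for intact protein, then try moving or shrinking the tag. Order antibodies from the combined oocyte and embryo positives.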